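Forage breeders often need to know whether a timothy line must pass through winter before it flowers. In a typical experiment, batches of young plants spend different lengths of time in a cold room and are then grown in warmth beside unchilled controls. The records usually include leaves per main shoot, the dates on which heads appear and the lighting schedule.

Base the decision on heads and generative tillers. Leaf totals often stay level in timothy that responds strongly to cold, so they cannot rule out a response. Follow plants for about 100 days under 16 h of light, counting a tiller as generative only if it has a head or a floral apex. Heading confined to chilled plants shows a requirement, earlier or fuller heading shows a facultative response, and equally good heading shows no response. Always name the photoperiod, because a northern line's requirement can disappear at 20 h.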